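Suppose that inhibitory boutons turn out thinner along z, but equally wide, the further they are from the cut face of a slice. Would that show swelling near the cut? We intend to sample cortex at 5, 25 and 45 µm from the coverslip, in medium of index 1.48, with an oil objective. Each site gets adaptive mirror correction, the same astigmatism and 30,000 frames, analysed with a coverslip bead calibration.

Your biological variable is also an optical one, because moving away from the cut means looking through more tissue. Whenever an instrument loses sensitivity along the very direction being compared, identical objects produce a trend.

An index of 1.48 is close to that of oil, but the difference builds spherical aberration with depth, and the mirror doesn't remove its higher orders. These make the spots less elliptical, which your bead calibration reads as less distance from focus. Unchanged boutons would thus look thinner at 45 µm while keeping their width, so that result wouldn't demonstrate swelling.

Recalibrating at each depth is not enough. Axial error is roughly the uncertainty in wx − wy divided by its slope against z, so a shallower slope still costs precision. Restore the slope during acquisition by applying progressively stronger astigmatism. Simulate the point spread function at 5, 25 and 45 µm, retaining the orders that your mirror leaves uncorrected, and find the amplitude at each depth that matches the coverslip curve. Add it after optimizing the mirror, and test with known stage steps, allowing for focal shift. If those read correctly at all three depths, a remaining thickness trend is worth investigating as a property of the tissue.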